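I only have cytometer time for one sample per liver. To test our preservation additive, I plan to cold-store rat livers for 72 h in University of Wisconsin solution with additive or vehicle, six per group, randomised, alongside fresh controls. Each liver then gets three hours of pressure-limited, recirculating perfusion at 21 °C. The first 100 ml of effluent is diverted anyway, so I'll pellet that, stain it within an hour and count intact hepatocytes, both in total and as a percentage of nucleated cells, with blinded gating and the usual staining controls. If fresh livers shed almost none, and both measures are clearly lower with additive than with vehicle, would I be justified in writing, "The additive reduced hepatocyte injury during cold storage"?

Let's see what could lower that count. Randomisation and blinded gating cover allocation and scoring bias, and if fresh livers shed almost nothing, surgery and flushing alone aren't releasing the cells. The three hours of recirculation can't affect a sample that has already been diverted. Pressure-limited perfusion protects the liver, but it also lets resistance set the flow, so a badly preserved liver may flush unevenly. Your percentage helps if all cells wash out less efficiently, though less so if the worst regions never get flushed.

Then there's the pelleting and gating. They give you a clean population, but they also discard every hepatocyte that has broken up. To be counted, a cell must come loose, get through the sinusoidal lining, and survive the spin and staining. After 72 hours in the cold, I'd expect some injured cells to die in place and others to rupture, and you would see neither.

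Would that differ between groups? It could, because the additive reaches more than the hepatocytes. Cold storage is particularly hard on sinusoidal endothelium, and an additive that preserved that lining, or cell adhesion, would keep equally injured hepatocytes inside the liver. One that made injured cells more fragile would leave fewer intact in your tube. Either could lower both the total and the percentage. Those measures share a numerator, so their agreement doesn't settle it, and fresh controls can't tell you whether shedding still tracks injury once the additive is present.

So protection is plausible, but you need evidence that doesn't depend on a cell arriving whole. Luckily, the supernatant you were going to discard holds the enzymes released by leaking and ruptured cells, and needs no cytometer time. I'd measure total ALT released into it, then measure ALT in the final perfusate in case poor initial washout hid the damage. If both are also lower with additive, your sentence is well supported. On the counts alone, write, "The additive reduced shedding of intact hepatocytes into the initial effluent after cold storage."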